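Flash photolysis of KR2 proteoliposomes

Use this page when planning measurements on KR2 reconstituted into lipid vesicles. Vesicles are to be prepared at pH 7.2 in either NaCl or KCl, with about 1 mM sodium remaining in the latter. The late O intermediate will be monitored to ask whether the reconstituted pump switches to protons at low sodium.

1. Also prepare potassium-free vesicles, matching the KCl sample's sodium and pH inside and outside. KCl is not a guaranteed blank: in detergent at pH 7.2 and 1 mM sodium, adding 110 mM turns KR2's barely detectable O into a small signal.
2. Compare O in those two preparations. The effect differs among laboratories and isn't established in membranes, so count potassium as a possible substrate while checking your vesicles.
3. Settle the proton question by measuring transport, because neither seeing nor losing O reveals which ion moves.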